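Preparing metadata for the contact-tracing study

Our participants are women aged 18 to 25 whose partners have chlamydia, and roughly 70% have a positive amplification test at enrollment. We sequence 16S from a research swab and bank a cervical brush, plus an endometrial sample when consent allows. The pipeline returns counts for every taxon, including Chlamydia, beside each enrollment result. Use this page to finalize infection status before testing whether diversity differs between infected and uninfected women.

The customary shortcut is to copy the enrollment result and treat chlamydial reads in negatives as cross-talk, since the diagnostic responds to far fewer organisms. This confuses detection in a tube with detection in a patient. Sampling can miss an infection, and when most participants are infected, those misses make up a noticeable part of a small control group.

1. Forecast the misses with p(1−Se)/[p(1−Se)+(1−p)Sp], entering prevalence for p, clinical sensitivity for Se and specificity for Sp. Values of 0.70, 0.95 and 1 imply that about one negative in ten is infected. Vary Se to see whether misses alone could cover the discordance you find.

2. Check that the reference database recognizes C. trachomatis, then screen every library for its variants. A database built for vaginal bacteria may leave them unnamed.

3. Look for comparable counts in blanks and for reads that follow strongly positive neighbors. Either pattern keeps contamination high on the list.

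4. Pull the banked specimens for each negative woman with reads, extract them separately and perform species-specific qPCR in replicate. This is the deciding test, because new material is independent of any accident in the original library. Most should confirm, though that forecast has little data behind it.

5. Run blanks and double-negative women alongside them. Confirmation means little if those women are positive just as often.

6. Change confirmed cases to infected, and run the diversity comparison with both old and new labels to show the effect. Describe them as DNA-confirmed, since viability is untested.

7. Score the endometrium independently. A woman with an unresolved endometrial result still informs the infection comparison, but must be left out of analyses of ascent.

8. Retain all enrollment positives, because many true infections yield no 16S reads.

9. Verify that infected women with higher qPCR loads tend to have higher read abundance. A moderate association supports a biological source.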